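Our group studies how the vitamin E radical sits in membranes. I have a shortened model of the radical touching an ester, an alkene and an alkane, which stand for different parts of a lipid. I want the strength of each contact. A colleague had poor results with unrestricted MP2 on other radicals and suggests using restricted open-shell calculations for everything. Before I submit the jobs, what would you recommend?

Let your own wavefunctions decide, because an MP2 failure says little about HFLD, the Hartree–Fock plus London dispersion method I would use. Start with unrestricted Hartree–Fock (UHF), which is usually at least as accurate on average there. Calculate complex minus fragments with counterpoise correction, then add dispersion from quasi-restricted orbitals, the only piece requiring a restricted determinant.

Now read ⟨S²⟩ for the radical and each complex, since delocalized radicals can be heavily contaminated. Near 0.75, keep UHF. Above roughly 0.95, a loosely established warning level, also obtain restricted totals and test one contact against DLPNO-CCSD(T).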